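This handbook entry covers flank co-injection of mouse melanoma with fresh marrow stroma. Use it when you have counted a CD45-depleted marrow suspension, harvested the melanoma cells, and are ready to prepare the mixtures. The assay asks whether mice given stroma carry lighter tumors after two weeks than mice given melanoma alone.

1. Start with 10⁵ stromal cells per 10⁶ tumor cells. Suppression can be distinct here, yet faint with tenfold more stroma and lost with twentyfold more.

2. Include groups with zero, 10⁶, and 2 × 10⁶ stromal cells. Outcomes elsewhere are inconsistent, so check the pattern locally.

3. If a high dose fails, drop to 10⁵ before troubleshooting anything else. Adding stroma or removing tumor cells takes the ratio further from the likely working range.

4. Repeat your best dose independently, because the best of several groups can owe something to chance.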